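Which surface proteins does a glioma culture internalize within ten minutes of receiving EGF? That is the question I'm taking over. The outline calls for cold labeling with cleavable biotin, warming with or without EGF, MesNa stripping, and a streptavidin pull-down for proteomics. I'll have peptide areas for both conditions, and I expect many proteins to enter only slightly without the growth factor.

Dividing stimulated by unstimulated areas won't do. Both include protein that stayed outside and kept its biotin through stripping, which especially inflates my small unstimulated values and can flatten the EGF response.

First I'll size the problem, because residuals vary among laboratories. I need flow cytometry of unlabeled cells, cold unstripped cells, and stripped cells with and without warming, all fixed, permeabilized and stained with fluorescent streptavidin. With unlabeled background removed and unstripped cells set to one, never-warmed cells give r. Taking r from the warmed value estimates uptake, f. The unwanted share is r(1 − f) / [f + r(1 − f)]. A 2% residual supplies about a tenth of the signal at 15% uptake, but half at 2%. Any single protein may depart from these bulk figures.

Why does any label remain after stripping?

It is uncleaved biotin, still exposed on the surface. Why it escapes reduction is unknown, as is why labs differ. Being exposed, though, it can be covered.

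Everything after uptake stays at 0–4 °C, with Mg/Ca-PBS for washing. Cells get three strips in the dark with 300 mM MesNa in 50 mM Tris pH 8.6, 100 mM NaCl, 1 mM EDTA and 0.2% BSA, then a rinse, 10 minutes in 5 mg/mL iodoacetamide in the dark, and a wash. Masking takes 30 minutes on intact cells with 25 µg/mL free streptavidin in Mg/Ca-PBS with 1% BSA. I'll wash extensively so none reaches internal biotin, then lyse without reductant.

The mask is proven on HeLa cells, though not through lysis and capture. I'll check that my background drops and corrected uptake holds. Stubborn background would send me looking for damage or stray warming.

My decision is to mask unless contamination is negligible for the weakest unstimulated uptake. In either case, I'll subtract identically processed, never-warmed peptide areas before calculating EGF ratios and flag proteins near background as unreliable.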